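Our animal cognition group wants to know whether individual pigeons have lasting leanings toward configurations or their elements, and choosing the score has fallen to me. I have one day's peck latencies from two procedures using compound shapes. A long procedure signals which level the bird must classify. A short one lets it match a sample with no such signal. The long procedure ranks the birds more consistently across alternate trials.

Picking today's more consistent score could leave me with the less lasting one. In humans, directed bias retests around 0.3-0.4 despite good split-halves, while undirected matching latencies can tentatively reach 0.7. Pigeons may differ, so I must check.

I will rerun both procedures next week, correlate each local-minus-global latency score across days, and bootstrap birds. Dividing retest by √(reliability₁ × reliability₂) estimates stability, with each reliability calculated from its split-half as 2h/(1+h). Meanwhile, matching stays, because so few trials cannot establish a ceiling even after that correction.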